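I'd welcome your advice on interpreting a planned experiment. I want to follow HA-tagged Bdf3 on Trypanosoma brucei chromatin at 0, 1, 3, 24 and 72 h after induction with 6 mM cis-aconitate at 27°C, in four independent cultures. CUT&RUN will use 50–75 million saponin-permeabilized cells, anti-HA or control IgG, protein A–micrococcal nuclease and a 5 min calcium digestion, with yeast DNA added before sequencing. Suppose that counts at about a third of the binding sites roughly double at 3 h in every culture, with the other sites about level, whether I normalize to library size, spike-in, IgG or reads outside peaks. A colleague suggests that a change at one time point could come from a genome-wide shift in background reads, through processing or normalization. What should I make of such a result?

A background shift could plausibly arise during handling. Saponin permeabilization might vary as the cell surface changes, altering antibody and nuclease entry, while digestion time and temperature affect nonspecific cutting. Yeast DNA added afterwards corrects only for later steps. However, a general change in yield would scale all sites together. Added background could inflate weak peaks preferentially, but normalization to reads outside peaks should remove that rise, as should IgG if it shares the background. To explain this result, an artefact would have to double selected sites, spare the rest and survive all four normalizations in four cultures. That is unlikely.

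The inducer could also interfere, since cis-aconitate weakly binds the calcium that the nuclease needs. Washing should reduce 6 mM to a small fraction of the millimolar calcium normally added. Any remainder would reduce cutting broadly, and would be present at 1 and 24 h too. Similarly, the HA tag and antibody are the same throughout and offer no obvious cause for a selective rise at 3 h.

The result is best read as a real, transient increase in Bdf3 occupancy at a subset of sites early in differentiation, with the unchanged sites serving as an internal control against the colleague's explanation. The twofold figure describes CUT&RUN signal and need not mean exactly twice as many bound molecules. Useful next steps are to compare nascent transcription at responding and stable sites, and to include cells held at 27°C without cis-aconitate if the contributions of cooling and inducer need separating.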